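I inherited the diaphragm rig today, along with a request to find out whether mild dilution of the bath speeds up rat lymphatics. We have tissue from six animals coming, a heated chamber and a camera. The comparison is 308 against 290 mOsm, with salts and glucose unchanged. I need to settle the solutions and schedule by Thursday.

The usual move is to replace some glucose with whichever sugar alcohol is handy, say sorbitol, and then withdraw it. But 16.5 mM sorbitol alone slows these vessels by about a fifth. Withdrawing it would probably release that brake, inflating the acceleration in a way normalization cannot undo.

I'll use mannitol instead, at 16.5 mM for 308 mOsm and 1 mM for 290, in one base containing 16.5 mM glucose. Both go through the osmometer.

First I'll compare my glucose levels with about 5 mM, since high glucose can also be a brake. Using non-suppressive levels, I'll see how long the mannitol control tracks an equally concentrated glucose-only bath.

I expect only about 20 minutes, so settling must happen in glucose-only buffer. That leaves 5 minutes for the mannitol baseline and 15 for one challenge per specimen, with controls staying at 308. I'll count every minute and report the early peak and late rate separately, because the rise near 5 minutes can give way to a dip below baseline.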